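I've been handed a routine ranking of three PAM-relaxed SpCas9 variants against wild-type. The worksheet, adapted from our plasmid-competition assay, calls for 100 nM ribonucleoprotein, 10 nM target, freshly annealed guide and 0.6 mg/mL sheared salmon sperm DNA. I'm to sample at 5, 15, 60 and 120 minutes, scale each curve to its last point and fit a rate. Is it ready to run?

The design was built around one competitor and now uses another, with the thing they compete for held fixed. Contenders present in equal amounts needn't win equal shares. I remember that in cell-free translation, natural transfer RNAs can take codons from equally abundant synthetic ones, probably thanks to their chemical modifications.

Here the prize is Cas9, and my target is the contender likely to lose. If salmon DNA takes more than plasmid, I could write off working variants as dead.

In fact, sheared genomic DNA does inhibit far more at the same mass, though the explanation is open. At this dose I should expect all three variants at baseline, leaving nothing to rank. Wild-type will climb early to about 20%, with a fast rate little below that in plasmid, and my scaling would disguise that as complete cleavage.

So it isn't ready. I'll first pilot salmon DNA at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL, with a separate plasmid series to connect to the old assay. I'll add points within the first minute, drop the scaling, and report fitted amplitudes with the rates. The ranking will use a dose where all four enzymes give measurable product.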